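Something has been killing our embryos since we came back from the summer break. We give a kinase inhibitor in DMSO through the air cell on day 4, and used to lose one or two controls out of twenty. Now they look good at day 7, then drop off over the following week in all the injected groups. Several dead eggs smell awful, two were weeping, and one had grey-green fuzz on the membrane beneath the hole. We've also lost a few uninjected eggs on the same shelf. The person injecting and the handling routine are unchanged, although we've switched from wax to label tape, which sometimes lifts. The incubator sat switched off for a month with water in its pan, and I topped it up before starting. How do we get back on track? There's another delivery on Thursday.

This is almost certainly microbial contamination, probably from the stagnant incubator, with lifting tape letting it in. The uninjected losses also point to the incubator.

Bag and discard this batch unopened, wearing gloves and an FFP2 mask. Scrub the cabinet, fan, trays and pan with detergent, disinfect with Virkon or similar, rinse and dry. Refill with sterile water and run it for a day before Thursday. Replace the water weekly.

Go back to wax, wipe injection sites with 70% ethanol, and use fresh needles and solutions, since old diluent could contribute. Candle every two days, removing dead eggs before they leak.

Include ten uninjected and ten vehicle eggs. Rot in just the vehicle group implicates injection or sealing. If both rot, borrow a clean incubator and check with your supplier.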